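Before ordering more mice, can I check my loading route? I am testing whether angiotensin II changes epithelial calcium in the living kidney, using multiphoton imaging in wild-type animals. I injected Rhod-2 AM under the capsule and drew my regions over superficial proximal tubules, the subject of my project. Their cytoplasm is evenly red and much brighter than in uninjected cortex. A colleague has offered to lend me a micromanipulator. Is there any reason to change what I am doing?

You can keep your subcapsular injection. That route fails when the target is the collecting duct, which stays nearly unlabelled and needs dye delivered by micropuncture. You are measuring proximal tubules, which load from beneath the capsule, and your comparison with uninjected cortex shows that yours contain dye. Puncturing them would add effort and a risk of injury.

Allow time for de-esterification, record a baseline and then give angiotensin II. Calculate background-subtracted F/F₀ and compare the change with vehicle controls, using the mouse as your replicate.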